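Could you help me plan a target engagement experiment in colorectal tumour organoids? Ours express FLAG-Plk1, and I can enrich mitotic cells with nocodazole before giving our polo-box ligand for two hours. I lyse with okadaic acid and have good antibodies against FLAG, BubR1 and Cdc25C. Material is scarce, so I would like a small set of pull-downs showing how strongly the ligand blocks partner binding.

Plan four pull-downs: vehicle and ligand, each with wild-type bait and a ligand-resistant mutant confirmed to bind phosphopeptide.

Order an antibody recognising phosphorylated PBIP1/CENP-U, whose docking site Plk1 makes itself. BubR1, and probably Cdc25C, rely on Cdk1, and can drop by roughly half without competition. Reduced Cdk1 activity is the likely cause, and nocodazole plus okadaic acid may not prevent it.

Calculate phospho-PBIP1/FLAG, divide treated by vehicle, and subtract from one. Confirm that input phospho-PBIP1 survives. Resistant bait should score near zero, with higher scores exposing indirect losses. Experience elsewhere is mixed, so score BubR1 alongside to check your organoids.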